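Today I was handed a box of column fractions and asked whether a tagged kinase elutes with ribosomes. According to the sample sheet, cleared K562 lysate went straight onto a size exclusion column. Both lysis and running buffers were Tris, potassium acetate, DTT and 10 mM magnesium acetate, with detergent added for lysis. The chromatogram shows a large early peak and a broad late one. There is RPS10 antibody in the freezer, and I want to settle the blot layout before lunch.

Can I rely on RPS10 here? I wouldn't after 30 mM EDTA, which seems to pull essentially all of it off the small subunit and send it into late fractions. In that case I'd find the subunits by rRNA. But these buffers supplied magnesium throughout and no EDTA was added, so RPS10 should still be on the ribosomes. I'll run input and the fractions in order, probe for RPS10 and the tag, and compare profiles. Overlap in the early peak would show coelution, though it wouldn't prove binding.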